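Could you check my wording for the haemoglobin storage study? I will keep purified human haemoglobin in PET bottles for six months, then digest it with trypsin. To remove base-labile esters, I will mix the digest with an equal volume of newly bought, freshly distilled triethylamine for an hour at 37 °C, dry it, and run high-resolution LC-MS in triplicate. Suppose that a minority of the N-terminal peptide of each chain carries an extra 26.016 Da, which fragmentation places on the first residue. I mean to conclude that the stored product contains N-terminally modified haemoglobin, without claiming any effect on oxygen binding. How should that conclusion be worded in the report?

A gain of 26.016 Da corresponds to C2H2, the net addition when acetaldehyde condenses with an amine. On haemoglobin's N-terminal valines it could form a Schiff base or cyclic imidazolidinone. High resolution and fragmentation support the composition and position, and PET can release acetaldehyde, so formation in the bottle is plausible. Neither measurement, however, shows when the adduct formed.

The workup offers a second source. Triethylamine can oxidise to give diethylamine and acetaldehyde. Fresh distillation lowers the starting contamination but does not prevent new formation during a warm hour in air and subsequent drying. At half the reaction volume, even trace conversion could supply ample aldehyde relative to peptide, while the basic conditions leave N-terminal amines unprotonated and reactive. Triplicate runs would simply reproduce that artefact.

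Digestion exposes a new amino terminus on every peptide, so widespread adducts on internal peptides would point to the workup. Their absence would be encouraging but not decisive, because adduct formation and stability depend on sequence, and both chains begin with valine. Omitting triethylamine tests the question directly and costs little, since removing esters is unnecessary for detecting this mass shift. Adducts inherited from the donor would not undermine the conclusion, which claims only presence in the stored product and does not blame storage or PET.

There is a substantial, unproven risk that triethylamine creates this adduct. Analyse a portion of the same digest without triethylamine, and attribute the modification to the product only if it persists. Until then, write: "After triethylamine treatment, a minority of each chain's N-terminal peptide carried +26.016 Da on the first residue, consistent with an acetaldehyde adduct; formation during sample preparation has not been excluded."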